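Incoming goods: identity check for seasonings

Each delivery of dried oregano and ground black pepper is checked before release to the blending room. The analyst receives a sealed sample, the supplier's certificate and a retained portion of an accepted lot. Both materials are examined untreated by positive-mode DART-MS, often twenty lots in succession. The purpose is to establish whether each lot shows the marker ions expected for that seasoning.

1. Enclose both seasonings. Pepper blows about, and even whole oregano leaves in forceps can char and shed, contaminating the inlet.
2. Fold a 7 cm filter paper into quarters to make a cone, which traps solids but passes vapours.
3. Tuck 10 mg of oregano or 20 mg of pepper into its point, keeping the material together.
4. Clamp it closed with the point on the gas axis, where desorption occurs.
5. Expose for 30 seconds, initially at 350 °C for oregano or 200 °C for pepper. Prolonged heating damages paper.
6. Run empty cones first and after strong lots to reveal carryover.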